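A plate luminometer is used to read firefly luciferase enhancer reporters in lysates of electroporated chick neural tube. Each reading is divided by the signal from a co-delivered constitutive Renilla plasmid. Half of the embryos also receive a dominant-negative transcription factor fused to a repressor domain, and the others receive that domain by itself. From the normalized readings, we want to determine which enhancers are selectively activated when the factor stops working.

Let b be an enhancer's normalized signal with the repressor domain alone. Suppose the fusion multiplies it by a specific response, s, and by a general effect, g, perhaps from nonspecific activation or increased differentiation. The observed fold change is then

F = (b × s × g) / b = s × g.

Testing whether F exceeds 1 therefore cannot establish that s does. Renilla corrects for delivery but need not share g. An enhancerless plasmid may read at the detection floor in both groups, concealing g.

To isolate g, we need an active enhancer with s = 1. Choose one from an unrelated neural tube cell type, with neither enhancer nor cell type controlled by the factor. Measure it in the same backbone under both effectors. Then F(reference) estimates g, giving

S = F(candidate) / F(reference) ≈ s.

On log readings, this is a reporter-by-effector interaction. Require a significant candidate increase and a multiplicity-adjusted confidence interval for S above 1 in two independent experiments.

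Although g can be around two to four, that range rests on little evidence, and enhancers need not share it equally. Several references let you check this assumption.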